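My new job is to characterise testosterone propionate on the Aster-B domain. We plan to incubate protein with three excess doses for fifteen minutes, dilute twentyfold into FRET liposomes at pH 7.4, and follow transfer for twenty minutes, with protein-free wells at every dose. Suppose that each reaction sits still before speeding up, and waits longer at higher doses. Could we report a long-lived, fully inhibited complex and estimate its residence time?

Direct interference with the dyes is the first thing people will ask about, but the protein-free wells would expose that.

The weak point is that our dilution does two things at once: it lowers the concentration and introduces a new phase. Whenever a ligand can dissolve in that phase, recovery of activity may track the movement of the whole ligand pool. Individual molecules could be leaving and rebinding quickly all the while.

In our wells, the excess steroid probably keeps Aster occupied until enough has entered the liposomes, perhaps carried there by the protein itself. More steroid would take longer to clear. That mechanism is inferred, but it offers a way to get exactly these curves without slow dissociation. We might publish a redistribution time as a residence time, and the flat opening would also make a partial inhibitor look complete.

So I can't claim either from the lag. I'll add a series in which steroid spends two minutes with the liposomes before protein goes in, matching final concentrations and solvent. With Aster domains this order nearly removes the lag, and inhibition remains incomplete whichever comes first. Losing the lag here would support redistribution. If some persists, I'll extend the liposome incubation until the curves stop changing. Inhibition values will come from the promptly starting traces, and for the others I'll report steepest slope and lag separately, with no single-exponential fit.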